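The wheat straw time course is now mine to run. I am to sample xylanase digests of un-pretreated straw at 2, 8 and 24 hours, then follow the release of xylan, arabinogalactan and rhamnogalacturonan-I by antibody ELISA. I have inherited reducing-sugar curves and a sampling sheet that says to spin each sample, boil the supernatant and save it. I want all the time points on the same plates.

Spinning first looks protective, but I doubt it is. Heat can sharply reduce soluble arabinogalactan and rhamnogalacturonan-I signals, probably because their attached proteins precipitate, and that could happen without any straw present. Boiling throughout could leave me with consistent curves that are all too low.

Each sample will therefore get 5 minutes of ice, 15 minutes at 4,000 × g and 4 °C, and a cold pass through a low-binding 0.2 µm filter. I will snap-freeze aliquots, bank them at −80 °C, and thaw them together on ice for coating at the same dilution.

I have little evidence on how much my straw would lose. Alongside enzyme-only blanks, I need heated and unheated no-enzyme replicates. Only agreement within their scatter would justify heating for an antibody group.

Renewed digestion during drying could blur my time points, so I will plate a clarified, xylan-spiked control with and without freshly added xylanase. If binding declines, xylan gets its own heat-inactivated aliquot, while the pectin and arabinogalactan samples stay unheated.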